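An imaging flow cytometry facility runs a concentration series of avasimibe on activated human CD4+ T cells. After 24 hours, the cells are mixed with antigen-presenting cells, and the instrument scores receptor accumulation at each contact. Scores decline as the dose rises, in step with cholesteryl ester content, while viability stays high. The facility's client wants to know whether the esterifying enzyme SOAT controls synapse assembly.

Question 1. Which parallel treatments must be added before SOAT receives the credit?

Answer. Image each donor's cells after vehicle, avasimibe, the SOAT inhibitor pactimibe and the selective glucosylceramide synthase (GCS) inhibitor eliglustat. GCS knockout can replace eliglustat. Use non-toxic doses, matching the SOAT inhibitors for ester depletion. Avasimibe also suppresses GCS in these cells, and both actions could grow with dose, so even a smooth curve could be entirely off-target.

Question 2. What biochemistry should accompany the images?

Answer. Measure cholesteryl esters, free cholesterol, and plasma membrane hexosylceramide and ceramide in every arm. For each donor, calculate (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with vehicle), which cancels differences in membrane recovery. Results consistently under one suggest reduced GCS activity, even without a ceramide rise. Include the GCS inhibitor D-PDMP as a benchmark.

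Next, incubate 40 µg of lysate protein for 30 minutes at 37 °C with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. Extract the lipids, resolve them by thin-layer chromatography in chloroform/methanol/water (65:25:4), and compare fluorescent glucosylceramide with vehicle and D-PDMP controls.

Question 3. What may the client conclude?

Answer. Weaker synapses with eliglustat but not pactimibe favour GCS. The reverse pattern favours SOAT, provided pactimibe leaves sphingolipids unchanged. If both drugs weaken synapses, both pathways may contribute. Confirm the assignment by knockout where feasible. Resemblance to D-PDMP alone cannot implicate GCS, because that compound has other effects, including lysosomal cholesterol accumulation in some cell lines.

Evidence for avasimibe's second action is limited and does not cover synapse imaging, so test the client's own doses and timing. Unchanged sphingolipids and GCS activity would make this confound unlikely. Until then, the client should report an avasimibe effect, with GCS suppression as a possible cause.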